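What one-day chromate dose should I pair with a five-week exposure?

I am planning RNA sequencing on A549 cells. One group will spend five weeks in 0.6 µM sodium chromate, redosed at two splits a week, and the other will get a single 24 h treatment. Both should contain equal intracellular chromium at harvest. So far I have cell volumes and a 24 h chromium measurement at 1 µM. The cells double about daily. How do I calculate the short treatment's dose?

Best answer: The usual calculation balances constant uptake against daily doubling and predicts a plateau at twice the first-day level, but it can overshoot about sixfold. Repeatedly passaged A549 cells can instead settle around a third of that first-day level, even when redosed and growing slowly. Your match may therefore be near 0.2 µM, where the model would suggest 1.2 µM.

That fraction has limited support and no established mechanism, so run the long arm first. Pilot it for two weeks and measure weekly to confirm a plateau, holding harvest density, medium volume and time since dosing fixed. Express burden as chromium amount / (cell count × mean cell volume), minus the untreated value.

Multiply your 1 µM test dose by the ratio of chronic to acute burden. Bracket the answer, perhaps with 0.05, 0.1, 0.2, 0.4 and 0.6 µM, at the chronic harvest density. Interpolate from those readings, because low-dose proportionality is uncertain and matching density may reduce the difference.

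Finally, verify the match in sister flasks when you collect RNA. Sampling one day after a feed and just before the next will help reveal swings in burden.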